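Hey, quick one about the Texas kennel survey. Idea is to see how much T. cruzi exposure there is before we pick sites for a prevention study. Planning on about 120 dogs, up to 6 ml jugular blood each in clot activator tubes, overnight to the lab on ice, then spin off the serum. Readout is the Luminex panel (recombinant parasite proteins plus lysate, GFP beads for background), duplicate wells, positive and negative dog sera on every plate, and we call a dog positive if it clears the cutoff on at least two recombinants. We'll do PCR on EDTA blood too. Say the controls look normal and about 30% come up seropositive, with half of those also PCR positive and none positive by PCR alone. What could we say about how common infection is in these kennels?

I start from what the beads detect, which is dog IgG bound to parasite antigen. Could shipping destroy enough of it to hide infections? The control sera wouldn't reveal that, since they didn't make the trip. But IgG is stable for days in the cold, and established infections usually give signals well above cutoff. A night on the clot might cause some haemolysis, but would hardly erase a response to several antigens. Widespread antibody loss should also leave some dogs positive by PCR alone, and there are none.

Could something else give the signal? Sticky sera would show on the GFP beads. Leishmania antibodies can cross-react, particularly with lysate, but requiring two recombinants limits that. If these dogs were uninfected, I'd expect a few marginal reactors and negative PCRs, whereas half the seropositives have parasite DNA in their blood. The other half don't trouble me, because chronic parasitaemia is low and intermittent, so a single sample often misses it.

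I'd say that about 30% of the sampled dogs, roughly 36 of 120, are infected, with about 15% having detectable parasite DNA that day. Untreated infection generally persists, so serology is the better prevalence estimate. The 95% interval is roughly 22 to 39%, and wider once clustering by kennel is allowed for. Infection is common enough to support your prevention study. Since prevalence accumulates over a lifetime, I'd favour kennels with positive young dogs, suggesting recent transmission, and enough negative dogs to enrol.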